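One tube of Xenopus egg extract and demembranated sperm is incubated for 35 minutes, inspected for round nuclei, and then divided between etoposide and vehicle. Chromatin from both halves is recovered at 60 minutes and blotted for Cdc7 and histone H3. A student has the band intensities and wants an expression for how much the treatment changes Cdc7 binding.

Each unsaturated Cdc7 signal is proportional to chromatin recovered multiplied by Cdc7 bound per unit of chromatin. Dividing by H3 cancels recovery. Binding also appears to depend on nuclear assembly, which would differ if etoposide had accompanied the sperm, trapping topoisomerase II and stunting nuclei independently of the checkpoint. Here, nuclei formed in one tube before treatment, so that contribution cancels too. The usual ratio therefore applies:

Relative binding = (Cdc7/H3 with etoposide) / (Cdc7/H3 with vehicle).

Labs report mixed responses, so check the ratio in another extract.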